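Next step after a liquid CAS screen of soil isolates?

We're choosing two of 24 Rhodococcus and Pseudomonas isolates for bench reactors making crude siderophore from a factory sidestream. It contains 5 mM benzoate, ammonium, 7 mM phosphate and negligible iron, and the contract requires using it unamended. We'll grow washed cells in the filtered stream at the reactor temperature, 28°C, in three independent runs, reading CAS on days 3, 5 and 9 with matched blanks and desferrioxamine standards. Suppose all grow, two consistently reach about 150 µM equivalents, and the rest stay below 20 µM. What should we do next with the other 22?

The case for giving the 22 more attention would be that your screen had hidden a useful producer. Ordinarily the medium is the suspect, since a strain that does little on benzoate might do well on succinate or with supplements. Your contract removes that option, though. You are testing the actual feed at the actual temperature, everything grows, and iron is too scarce to repress production. Sampling through day 9 also gives slower Rhodococcus a fair chance on just 5 mM substrate.

Phosphate is a nutrient here, but it can also pull iron from the CAS dye, and 7 mM is enough to think about. Your matched blanks carry that background, and growth on so little carbon will consume only a small share of it. With a usable standard curve and such a wide separation between isolates, it is hard to see phosphate concealing a rival. Different siderophores do strip the dye at different speeds, and some stay attached to cells. Still, desferrioxamine is itself slow, so a read that develops your standards should catch most others, while cell-bound material is of little use in a crude supernatant.

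Benzoate deserves a thought too, because both genera can degrade it through catechol, which binds iron and can register in CAS. That could flatter a winner, but it would not depress the other readings. Catechol is also normally a passing intermediate in growing, aerated cultures, so it would tend to give an early spike that fades. Your existing time course will show whether the two signals hold through day 9, which would make this a small risk.

I would leave the 22 in the freezer as glycerol stocks and take the two high producers into the reactors, with no rescreening or medium optimization. Some of the rest may well make siderophores elsewhere, but a gap of more than sevenfold across three runs makes me quite sure they are poorer choices for this stream.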